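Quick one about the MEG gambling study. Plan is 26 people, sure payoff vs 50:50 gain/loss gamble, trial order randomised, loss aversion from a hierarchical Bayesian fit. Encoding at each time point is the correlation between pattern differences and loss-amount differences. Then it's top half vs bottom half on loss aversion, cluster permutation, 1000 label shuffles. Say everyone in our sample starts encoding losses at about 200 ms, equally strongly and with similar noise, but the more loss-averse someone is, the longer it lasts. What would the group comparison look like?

If this study ended in a wrong conclusion despite a valid permutation test, the likeliest culprit would be how the cluster was read. At each time point, the group mean reflects both how strongly people encode losses and how many are still encoding them. Equal-strength responses that end at different times therefore average into curves of different heights. Shuffling labels cannot distinguish that from a real difference in strength, so in your scenario a late cluster could easily be mistaken for stronger encoding or a separate late process.

I also considered whether the median split could manufacture a difference that doesn't hold across individuals. That would need something like a few extreme people or a noise difference between halves. You have stipulated similar noise and a graded relationship with duration, so the split would summarise a real effect. Its cost is sensitivity, since people on either side of the median have similar durations. With 13 per group, a single comparison needs a difference of roughly 1.1 standard deviations for 80% power, so a modest spread in duration could be missed.

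I would expect both curves to rise together at about 200 ms and reach the same early level. The less loss-averse half would then fall away first, while the more loss-averse half stayed elevated. The difference would be near zero early, peak when most of the low group had stopped but most of the high group had not, and fade as the high group finished. If the durations differ enough, you will get a late cluster favouring the more loss-averse half, with no difference at onset. Its edges won't give you reliable onset or offset times. To support "lasts longer" directly, estimate each person's encoding duration and relate it to their continuous loss-aversion score.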